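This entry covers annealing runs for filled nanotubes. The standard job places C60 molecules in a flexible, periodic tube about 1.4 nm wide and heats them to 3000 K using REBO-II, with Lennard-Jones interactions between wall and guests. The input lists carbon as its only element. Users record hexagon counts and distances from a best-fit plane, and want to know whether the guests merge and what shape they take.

1. Run with the standard REBO-II parameters. Carefully limited C–H weakening is needed when hydrocarbon guests must shed hydrogen to fuse while keeping enough to cap a ribbon. This cell contains only carbon, so that adjustment would do nothing.
2. Hold at 3000 K and then minimize, because hotter runs risk damaging the host.
3. Check connectivity and shape as usual. Merged cages or a short inner tube are reasonable products of fullerenes, so high nonplanarity needs no correction.
4. Repeat from several starting arrangements, because one trajectory may be unrepresentative.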